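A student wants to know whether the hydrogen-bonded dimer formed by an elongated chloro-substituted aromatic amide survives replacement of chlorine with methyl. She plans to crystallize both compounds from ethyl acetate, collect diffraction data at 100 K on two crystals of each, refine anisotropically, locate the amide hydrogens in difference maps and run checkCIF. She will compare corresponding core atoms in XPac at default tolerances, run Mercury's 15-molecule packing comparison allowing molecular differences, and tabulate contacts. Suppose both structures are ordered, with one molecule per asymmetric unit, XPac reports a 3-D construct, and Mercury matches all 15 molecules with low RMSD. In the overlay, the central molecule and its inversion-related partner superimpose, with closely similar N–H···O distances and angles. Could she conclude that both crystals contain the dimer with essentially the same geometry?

Packing similarity and hydrogen bonding are separate claims, so it matters which observation supports which. XPac and Mercury compare the arrangement of selected atoms within tolerances. Elongated molecules can pack in nearly the same way while their amide groups twist differently or bond to different neighbours, so a 3-D construct and a 15-molecule match would not alone establish a conserved dimer. Here, however, she has also examined the relevant pair. The inversion-related partners superimpose and their N–H···O distances and angles agree. Inversion symmetry generates the reciprocal hydrogen bond, which makes this a closed dimer rather than a segment of a chain.

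Hydrogen positions are another possible weakness, because X-ray diffraction systematically shortens N–H bonds. That bias should be very similar for the same functional group measured at the same temperature. Chlorine's stronger scattering may make the hydrogen slightly less precise in one structure, but it should not prevent location in a difference map at 100 K, and the nitrogen and oxygen positions support the comparison independently. Allowing molecular differences is also appropriate, since it sets aside the substituent while retaining the core that forms the dimer.

Disorder or several independent molecules could make a single overlay unrepresentative, but both structures are ordered with one molecule per asymmetric unit. Using the same solvent and temperature removes two other sources of difference. Two crystals of each compound cannot exclude another polymorph, nor show that the dimer persists in solution, but her conclusion concerns only the crystals measured. Likewise, she is not claiming that the dimers have equal energies or that they dictate the packing.

Yes, she can conclude that both crystals contain the hydrogen-bonded dimer with essentially the same geometry, and she should go ahead as planned. I am confident in that reading, because the risk of a misleading packing match is answered by direct comparison of the hydrogen-bonded pair itself.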